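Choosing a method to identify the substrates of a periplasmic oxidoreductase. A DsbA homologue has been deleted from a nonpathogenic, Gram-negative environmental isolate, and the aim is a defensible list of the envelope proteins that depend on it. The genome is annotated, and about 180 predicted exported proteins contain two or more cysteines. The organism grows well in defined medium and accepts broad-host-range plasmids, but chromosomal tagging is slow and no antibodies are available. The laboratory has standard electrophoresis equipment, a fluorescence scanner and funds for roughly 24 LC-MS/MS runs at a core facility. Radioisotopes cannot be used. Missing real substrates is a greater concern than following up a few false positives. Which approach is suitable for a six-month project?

I would use label-free quantitative proteomics to compare the parent, the deletion and a plasmid-complemented strain, then add differential thiol labelling. Many DsbA substrates are degraded when they cannot form disulfides, while others persist in reduced form, so measuring both abundance and oxidation misses the fewest. Neither requires tags or antibodies.

Spend 12 runs on abundance, with four biological replicates per strain, harvested at mid-log phase in defined medium without cystine, which can bypass DsbA. Use whole cells to retain lipoproteins and outer membrane proteins, and ask for data-independent acquisition.

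Spend eight more on redox state, with four replicates each of parent and mutant. Quench cultures directly in 10% TCA, block free thiols with 50 mM NEM in SDS buffer at pH 7, remove the excess, reduce with 10 mM TCEP and label with excess deuterated NEM. Keep the remaining four runs for a pilot and repeats. Beforehand, substitute a fluorescent maleimide in the last step and scan a gel to check your blocking cheaply.

Use that gel to choose the aeration too. In aerated E. coli, some substrates oxidize without DsbA, which hides their dependence. Your isolate may differ, so if it grows with little oxygen, compare both strains in shaken flasks and completely filled screw-cap tubes. If the tubes widen the difference, use them for the redox runs and report those hits as dependent under oxygen limitation.

Shortlist any of the 180 candidates that become more reduced, or fall at least 1.5-fold and recover on complementation. Include proteins that vanish entirely, since automated filters often discard them. Exported proteins without cysteines give you a useful measure of indirect effects. Report proteins never detected as untested.

Allow two months for complementation and pilots, two for proteomics and two for validation. Express the best 10 to 15 candidates at low levels from plasmids with C-terminal FLAG tags, and compare AMS shifts in both strains using a commercial antibody.

Trapping mixed disulfides with a tagged cis-proline mutant of DsbA gives better evidence of direct interaction, but captures substrates unevenly, so keep it for follow-up. Two-dimensional gels are a fallback if core access fails, although they miss scarce and membrane proteins. Check the genome for other DsbA homologues now, because redundancy could hide substrates in a single deletion.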